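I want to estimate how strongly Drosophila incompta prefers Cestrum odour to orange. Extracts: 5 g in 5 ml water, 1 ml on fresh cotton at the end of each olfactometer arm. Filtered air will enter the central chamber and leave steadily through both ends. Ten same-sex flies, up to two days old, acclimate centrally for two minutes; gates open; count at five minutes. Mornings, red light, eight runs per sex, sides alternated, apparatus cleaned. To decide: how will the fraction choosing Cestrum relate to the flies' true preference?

Let's draw the airflow first. Clean air enters the centre, travels along each arm, passes the cotton and leaves. Our flies therefore start upwind of both extracts, and the odours are carried out of the apparatus.

Could enough odour diffuse back? We can compare a rough volatile diffusion coefficient of 0.1 cm²/s with a gentle flow of 1 cm/s. Their ratio gives an upstream decay length of about a millimetre. Even at a tenth of that speed we get only a centimetre, so the choice point should receive essentially no odour.

A fly could still wander to the cotton and linger if it likes what it finds. That might produce some bias within five minutes, but it would measure retention after a chance encounter. Alternating sides and cleaning cannot supply the missing cue.

We should therefore expect about half of the flies entering an arm to be on the Cestrum side, greatly understating even a strong preference, and many may stay central. We need to send matched flows of clean air over each extract, inward along the arms and out through the centre. We can then confirm the flow with a visible tracer and test a known attractant against water before measuring preference.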